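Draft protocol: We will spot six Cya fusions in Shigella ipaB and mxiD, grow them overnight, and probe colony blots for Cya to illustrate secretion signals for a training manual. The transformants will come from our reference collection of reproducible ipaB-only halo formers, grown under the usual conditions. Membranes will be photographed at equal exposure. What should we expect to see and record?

Comments: These calls rest on a single screen, which matters whenever a failure to detect something is taken as its absence. Colony blots miss some real signals, for unknown reasons, so halo-negative candidates need a liquid test judged against expression.

That error requires a blank to interpret, however. These six are established halo formers under these conditions, and the manual will make only positive claims, which colonies can support by themselves. Expect six halos in ipaB and none in mxiD.

1. Spot both strains with the routine plate controls.
2. Develop and photograph the membranes as drafted.
3. Record each ipaB-only halo as "signal, by colony blot".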